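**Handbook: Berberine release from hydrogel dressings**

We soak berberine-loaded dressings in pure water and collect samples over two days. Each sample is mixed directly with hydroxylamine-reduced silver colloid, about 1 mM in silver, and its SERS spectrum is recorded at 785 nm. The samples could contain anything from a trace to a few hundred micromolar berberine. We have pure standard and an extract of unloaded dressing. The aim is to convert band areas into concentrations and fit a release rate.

Establish the response curve before converting any areas. Berberine aggregates this colloid itself, so expect no signal at 0.1 µM final, a sharp peak near 1 µM and a plateau several times lower at 10-100 µM. A straight calibration could make continuing release look like a loss of drug.

1. **Prepare standards at 0.1, 1, 10 and 100 µM final, then refine around the best.** Always add one volume to nineteen volumes of fresh colloid, so that a 20 µM standard gives 1 µM. Monolayer estimates are too uncertain to replace this series.
2. **Measure immediately, with identical timing.** Aggregates change with age. Integrate 1242-1308 cm⁻¹ and take repeats, allowing for 5-10% scatter.
3. **Record extinction spectra.** The strongest band near 700 nm is a guide to the peak. Simply seeing that band or a colour change is not enough, because excess berberine also causes aggregation.
4. **Check several normalised Raman bands.** If they trace the same curve, molecular reorientation is an unlikely explanation for its shape.
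5. **Measure every unknown both neat and diluted, using fresh colloid.** This is the most important step, because one area can match concentrations on either side of the peak. A stronger signal after dilution means the original was above the peak. If a clear signal stays unchanged, suspect the plateau and dilute further.
6. **Quantify on the rising side.** Add closely spaced standards there, and require two dilutions to agree after correcting for dilution, including the twentyfold mixing step. Fit the release rate only to these values.
7. **Repeat the standards in unloaded dressing extract.** The 1 µM figure rests on limited evidence in water, and leached salt or polymer may shift or remove the peak. If the curves differ, calibrate and dilute in the extract.
8. **Check new colloid at the same concentration as the old, near the peak.** If it seems weak, try less berberine before discarding it.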